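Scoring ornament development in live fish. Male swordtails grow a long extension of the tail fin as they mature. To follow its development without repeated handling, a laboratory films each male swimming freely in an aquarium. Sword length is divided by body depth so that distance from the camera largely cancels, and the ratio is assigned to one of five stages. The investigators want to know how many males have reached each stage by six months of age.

Most people would pause the recording at a sharp, apparently side-on image and measure it. Yet a fish can look side-on while its tail angles away from the camera. The sword then shrinks by the cosine of that angle, while body depth barely changes. A 20-degree turn removes about 6% of the length, so males just above a boundary drop a stage. Measuring more fish will not cancel an error that runs in one direction.

Instead, step through several passes by each male, including those whose first image seemed satisfactory. Watch the sword lengthen and shorten relative to body depth as he turns. Select the frame in which he is upright and the sword is straight and most nearly perpendicular to the viewing axis, and take both dimensions there.

How many assignments this changes depends on your fish and your stage boundaries. Find out by staging a subsample from both the first usable image and the best one, then combine stages that often change. If only single photographs survive, report broad stages and explain that development is probably underestimated.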